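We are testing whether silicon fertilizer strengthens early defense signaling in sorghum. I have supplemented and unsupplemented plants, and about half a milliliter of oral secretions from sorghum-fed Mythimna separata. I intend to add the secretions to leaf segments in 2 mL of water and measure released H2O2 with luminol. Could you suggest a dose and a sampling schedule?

Aim for 1:100 over five hours, but use dialyzed secretions. Those of the related M. loreyi, used crude, interfere with luminol at just 1:500 and can leave a rice burst undetectable. If yours behave similarly, both fertilizer groups could seem unresponsive. Lowering the dose gives away elicitor activity, and heat inactivation is a poor bet against what appear to be small compounds.

Pellet the debris, measure the supernatant, and put it unheated into a 3.5 kDa dialysis device. Leave it overnight in a large cold water bath, renewing the water several times. Freeze the retained portion in aliquots at −80°C. Each 2 mL assay needs 20 µL multiplied by recovered volume over starting volume.

Sample rested segments before addition and approximately one, three and five hours afterward, including water controls for both fertilizer groups. Report calibrated H2O2 minus the initial value.

Your insect and crop lie outside the existing evidence, so compare the signal from a 2 µM peroxide spike in water, crude and dialyzed secretions without leaves. Proceed once the dialyzed sample roughly matches water and still stimulates tissue. Small elicitors may wash out, so describe your treatment as the high-molecular-weight fraction.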